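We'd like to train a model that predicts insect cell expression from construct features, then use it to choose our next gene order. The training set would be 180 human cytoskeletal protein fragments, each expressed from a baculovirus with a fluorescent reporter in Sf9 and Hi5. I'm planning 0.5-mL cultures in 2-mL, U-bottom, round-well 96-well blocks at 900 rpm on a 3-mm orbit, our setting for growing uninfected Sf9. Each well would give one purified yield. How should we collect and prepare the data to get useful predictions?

The most valuable change comes before any modeling: collect the yields at 1,200 rpm. In your blocks, anything slower can let Hi5 and infected Sf9 settle, which is the likely reason that gentle shaking risks weak Hi5 growth and unrepeatable Sf9 results. Your model could learn a host preference created by the shaker, and extra replicates would not remove that bias. Success with uninfected Sf9 doesn't clear 900 rpm, since the cells swell after infection and larger cells sink faster.

Here is the order I would work in.

First, transfect Sf9 and amplify in 1.0 mL at 1,200 rpm. Use breathable seals, 27 °C and roughly 70% relative humidity, with no incubation longer than four days.

Second, read the reporter. Patchy infection happens at this speed too, possibly through pipetting errors, and amplifying a second time can even it out visibly.

Third, express in both lines, still at 1,200 rpm after the virus goes in. Randomize positions, put the same reference construct on every block, and repeat on another day.

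Fourth, normalize yields to that reference within each host and average the repeats. Rerun poorly infected wells so they aren't labeled as nonexpressers.

Fifth, fit a simple regularized model, holding out all fragments of a parent protein together during validation. Use the held-out performance to decide how heavily to weight its scores in your order.

If you need to retain 900 rpm, compare it with 1,200 rpm for 48-72 hours before starting, using a few wells each of Hi5 and infected Sf9 from shared master mixes. Count the upper liquid as soon as shaking stops and again after resuspension, and compare growth, viability and yield. Keep 900 rpm if the two counts agree and performance matches. If the second count rises or the faster plate does better, collect the whole training set at 1,200 rpm.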